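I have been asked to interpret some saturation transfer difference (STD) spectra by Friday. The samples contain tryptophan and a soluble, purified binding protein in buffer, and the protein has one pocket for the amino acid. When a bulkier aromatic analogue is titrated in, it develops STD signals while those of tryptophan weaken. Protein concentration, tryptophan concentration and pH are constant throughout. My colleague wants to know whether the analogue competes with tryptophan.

These signals arise when a ligand picks up saturation while bound and carries it back into solution. If the receptor were a small-molecule gel fibre, a decrease would be ambiguous, because fibres have no fixed number of sites and can grow by taking in the newcomer. I would then need dissolved concentrations and solid-state spectra. Here the receptor is a soluble protein with one pocket, so the analogue cannot create more sites. The usual reading applies. I will report that the data support competition and plot tryptophan STD against analogue concentration.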